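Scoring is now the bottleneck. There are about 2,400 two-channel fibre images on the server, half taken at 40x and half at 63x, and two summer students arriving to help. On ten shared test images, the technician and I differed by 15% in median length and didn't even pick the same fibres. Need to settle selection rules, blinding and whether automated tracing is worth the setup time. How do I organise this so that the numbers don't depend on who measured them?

Use one written protocol, blind the files, and have each scorer measure an equal share of every condition, so that personal bias cancels out. First check pixel calibration for both objectives and convert everything to micrometres. Compare conditions within one magnification wherever possible.

- Find the source of the 15% by having both of you trace the same 50 premarked fibres. If the gap disappears, it was selection. Otherwise, it is endpoints or calibration.
- Write a one-page illustrated guide. Score every isolated, continuous two-colour fibre, excluding crossings, bundles and those touching the edge. Fix the display settings and the largest permitted gap.
- Have someone else rename the files by script and keep the key. Score whole images in random order until you reach about 150 to 200 fibres per sample across at least ten fields, which may spare you many images.
- Train everyone on 20 shared images until medians agree within about 5%. Then slip in 10% duplicates and check agreement weekly.
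- Save the Fiji ROIs and scorer name with every measurement.

Automation deserves a two-day trial at this scale, ideally before the students arrive. Test DNA Stranding or FiberQ against your consensus set at both magnifications. Adopt it if it agrees as well as trained people do, with the students checking traces blind. For crowded spreads, manual tracing is usually safer.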